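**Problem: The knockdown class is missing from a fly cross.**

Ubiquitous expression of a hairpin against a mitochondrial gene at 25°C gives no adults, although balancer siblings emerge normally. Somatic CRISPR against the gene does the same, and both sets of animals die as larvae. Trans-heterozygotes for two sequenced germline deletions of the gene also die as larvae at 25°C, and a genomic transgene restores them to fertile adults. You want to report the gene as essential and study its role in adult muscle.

**Diagnosis:** This is the expected result of removing an essential gene.

Shared lethality from RNAi and somatic CRISPR can mislead when those reagents are the only evidence. Flies die for many reasons, so unrelated side effects can resemble each other. In that situation you would make germline nulls and, if they were healthy, run the reagents in them to separate artifacts from genetic compensation.

Here the deciding evidence already exists. Animals with two deletion alleles die at the same stage and temperature without any hairpin or Cas9, and restoring the gene saves them. There is no healthy null to explain, so further validation of the lethality is unnecessary.

**Action:** Report that the gene is required for larval survival, citing the deletions and rescue, with the knockdowns as support. Give genotype counts against Mendelian expectations. To reach adult muscle, combine a muscle driver with temperature-sensitive GAL80, rear at 18°C, and shift to 29°C after eclosion. Confirm depletion, and compare the flies with driver-only and hairpin-only controls given the same shift.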